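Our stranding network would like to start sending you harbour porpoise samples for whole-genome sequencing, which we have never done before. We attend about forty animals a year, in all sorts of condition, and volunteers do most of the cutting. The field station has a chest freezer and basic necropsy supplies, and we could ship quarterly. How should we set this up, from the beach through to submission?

I'd have volunteers put skin from every animal into ethanol, freeze muscle too, and choose what to sequence later. Freshness matters most, so sample on the beach if necropsy will be delayed.

- Supply kits with gloves, sterile blades, bags, prefilled screw-cap tubes and a picture guide.
- Record a unique ID, date, location, sex, length and decomposition code (1 to 5), with photographs.
- Choose intact, shaded skin, scrape the surface clean, then use a new blade to cut pieces under 5 mm thick, without blubber. Add teeth or bone from badly decomposed animals.
- Fill duplicate tubes, using ten volumes of 95% undenatured ethanol and pencil labels inside. Avoid formalin, which damages DNA.
- Replace the ethanol after a day or two and store at minus 20°C if the freezer is spark-free. Otherwise, use salt-saturated 20% DMSO, which is also easier to post, or freeze tissue dry.
- Freeze deep back muscle at minus 20°C without ethanol, taking extra because yields are low. In mummified carcasses (code 5), this sheltered tissue can retain longer DNA than skin, even though skin yields more.
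- Ship one set quarterly with a spreadsheet, sending muscle on dry ice and keeping duplicates. Check dangerous goods rules and permits first, including CITES for international shipments.

Codes 1 and 2 usually suit short-read sequencing, code 3 often does, and later stages are a gamble. Long reads are best attempted on very fresh, snap-frozen tissue.

Send six to eight samples of mixed condition first, so we can check the method before you collect a year's worth. Muscle's advantage doesn't always hold, so include both tissues from any mummified animals for us to compare fragment lengths.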